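A chemist grafting polymer onto cellulose would naturally assume that whatever survives washing is attached. Yet loose crosslinked particles become trapped in the cellulose and contribute the same infrared band, greatly inflating the estimate. An instrument adds up everything that it responds to, wanted or not.

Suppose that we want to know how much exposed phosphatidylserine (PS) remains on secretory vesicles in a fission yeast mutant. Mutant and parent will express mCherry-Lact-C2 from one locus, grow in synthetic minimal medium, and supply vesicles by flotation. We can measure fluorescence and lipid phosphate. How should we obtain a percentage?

Here too, retention through purification is our only evidence of specific attachment. Material retained by other routes inflates such a measurement. PS-bound probe corresponds to grafted polymer and any other fluorescence to the particles, so the mutant's remaining PS could be overstated.

In budding yeast, limited evidence puts PS-independent fluorescence near two-thirds of normal in synthetic medium, and much lower in rich medium. Fission yeast needs checking. The chemist can spin out the particles, but this background has no known source and must be subtracted.

Grow a matched strain lacking PS synthase, with the same probe and medium, giving all cultures ethanolamine. Express its fluorescence per phospholipid (b) and the mutant's (r) as fractions of the parent's, and calculate (r − b)/(1 − b). If r were 0.70 and b were 0.60, you would report 25% remaining.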